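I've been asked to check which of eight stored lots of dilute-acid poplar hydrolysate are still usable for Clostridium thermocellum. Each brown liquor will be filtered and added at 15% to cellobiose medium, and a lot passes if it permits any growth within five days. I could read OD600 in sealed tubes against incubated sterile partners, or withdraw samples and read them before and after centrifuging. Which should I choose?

Either way, I'm deciding pass or fail from light sent through a material with a colour of its own. An instrument adds together everything that responds at its wavelength, so my subtraction has to match what is actually in the sample. I'm reminded of jumping insects, where mapping the rubbery protein resilin by its blue glow tends to exaggerate it, because neighbouring cuticle is blue too.

The liquor is my cuticle, except that it can change during the test. If it became paler only in inoculated tubes, the sterile partners would make me subtract too much. I could then condemn a lot that supports slow growth.

C. thermocellum is known to be capable of just that lightening in poplar hydrolysate, sometimes giving readings below zero, so I'll centrifuge. At inoculation and daily, I'll measure the mixed sample and its fresh supernatant against water, keeping dilution and path length equal. Sterile tubes get the same handling to reveal precipitates. A lot passes when the difference climbs beyond replicate scatter. Since this correction needs checking on our material, I'll count cells before failing any lot.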